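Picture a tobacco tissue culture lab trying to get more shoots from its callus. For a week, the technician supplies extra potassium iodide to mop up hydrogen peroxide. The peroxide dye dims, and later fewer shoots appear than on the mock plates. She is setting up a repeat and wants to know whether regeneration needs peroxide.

Add a superoxide stain. Give matched pieces either dihydroethidium for superoxide or CM-H2DCFDA for peroxide, keep each dye's settings fixed and unsaturated, subtract background, and divide treated by mock.

Why bother? Because removing one oxidant can raise another. In mature Arabidopsis petals, you should expect repeated iodide to brighten dihydroethidium even as the peroxide signal falls. Will callus do that? Labs and tissues give conflicting answers, so you must check with your own dosing. If it does, those missing shoots could reflect extra superoxide, lost peroxide or both.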